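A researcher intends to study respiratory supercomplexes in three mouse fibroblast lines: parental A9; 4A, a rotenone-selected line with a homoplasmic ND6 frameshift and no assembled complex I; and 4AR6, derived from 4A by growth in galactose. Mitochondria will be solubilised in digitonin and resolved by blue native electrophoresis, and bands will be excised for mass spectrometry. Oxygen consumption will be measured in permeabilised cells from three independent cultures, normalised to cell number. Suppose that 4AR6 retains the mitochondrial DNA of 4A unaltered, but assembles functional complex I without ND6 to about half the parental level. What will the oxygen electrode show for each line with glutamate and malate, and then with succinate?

With glutamate and malate, A9 will respire briskly, 4A will show essentially no respiration above background, and 4AR6 will recover substantially, to roughly half the parental ADP-stimulated rate or somewhat more. With succinate, all three will respire at broadly similar rates.

Glutamate and malate supply NADH, whose oxidation requires complex I. The 4AR6 rate may exceed half because complex I is not the only step limiting flux. Galactose could in principle select a mitochondrial revertant, but 4AR6 carries the unaltered DNA of 4A, so its recovery reflects complex I working without ND6. Succinate feeds electrons through complex II to complexes III and IV, bypassing the defect entirely.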